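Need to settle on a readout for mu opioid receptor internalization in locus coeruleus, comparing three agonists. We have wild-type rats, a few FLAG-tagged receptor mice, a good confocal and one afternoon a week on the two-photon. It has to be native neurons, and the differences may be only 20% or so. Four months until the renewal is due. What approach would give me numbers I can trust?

I'd use live two-photon imaging in the FLAG mice, provided the tag is extracellular and recognized by the calcium-dependent M1 antibody. Stripping surface label lets you normalize each field to itself, which helps with small differences.

1. Incubate 200 µm slices in Alexa 594-conjugated M1, about 10 µg/ml for 45 to 60 minutes.
2. Take a baseline stack at 35 °C, then apply saturating agonist for 15 minutes.
3. Strip for about 10 minutes in calcium-free ACSF with 0.5 mM EGTA and reimage. Report background-subtracted fluorescence as a fraction of baseline.
4. Run vehicle and all three agonists on separate hemislices from each mouse, randomizing order and analyzing blind, with mouse as your n.

Pilot two mice, including Met-enkephalin as a positive control. If the within-mouse differences have an SD of 15%, detecting 20% takes roughly seven to ten animals. That fits your afternoons, but check mouse availability now.

If you're short of mice, switch by week four to rat slices, fixed after treatment and stained with UMB-3 and anti-tyrosine hydroxylase. Measure the cytoplasmic fraction of receptor signal by confocal. It's noisier, but animals are easier to add. Fluorescent dermorphin also works for following uptake, but can't directly compare three unlabeled agonists.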